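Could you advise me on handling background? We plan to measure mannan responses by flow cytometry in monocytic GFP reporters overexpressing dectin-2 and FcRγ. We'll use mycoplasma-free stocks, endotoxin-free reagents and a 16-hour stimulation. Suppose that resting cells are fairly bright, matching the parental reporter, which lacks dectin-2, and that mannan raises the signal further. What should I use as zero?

Contamination is the usual fear with bright immune reporters, but your clean stocks and reagents make it unlikely.

More relevant is whether the control has supplied its own treatment, which would make it read high. A protein engineered for chemical crosslinking can behave as locked before treatment, probably because its cysteines bond spontaneously. Similarly, extra FcRγ probably lets dectin-2 report the culture's own glycans, which is tested by prolonged growth in mannose versus galactose.

That explanation requires background that depends on dectin-2. Your parental cells are just as bright without the receptor, so it doesn't apply, and sugar competition is unnecessary.

Use unstimulated reporter cells as your zero. Give them vehicle for the same 16 hours, acquire all samples at identical settings, and subtract their median fluorescence from that of the stimulated wells.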